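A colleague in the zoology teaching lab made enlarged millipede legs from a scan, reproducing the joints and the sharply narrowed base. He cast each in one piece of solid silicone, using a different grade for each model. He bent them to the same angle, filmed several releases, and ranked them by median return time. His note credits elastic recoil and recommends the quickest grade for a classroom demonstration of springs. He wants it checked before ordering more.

He can place the order. In a real millipede leg, a narrow base may trap hemolymph even after detachment, so that flexion creates pressure and the rebound only appears elastic. These casts copy that outline, but they are solid and have no fluid cavity to pressurize. Their rebound comes from energy stored in the deformed silicone. Comparing repeated releases from one angle in identically shaped models is a suitable way to pick the quickest, and both his ranking and his explanation of the models can stand.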